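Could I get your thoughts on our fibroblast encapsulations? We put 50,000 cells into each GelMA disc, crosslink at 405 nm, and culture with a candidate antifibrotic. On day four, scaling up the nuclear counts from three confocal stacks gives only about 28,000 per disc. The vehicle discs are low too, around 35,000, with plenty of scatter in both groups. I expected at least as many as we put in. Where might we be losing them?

I'd suspect the counting first, since three stacks extrapolate poorly when cells settle and deep nuclei look dim.

1. Image a cut cross-section to check distribution. Count five or more full-depth positions, scaling by the swollen disc's volume, since using cast volume can undercount.
2. Count discs immediately after casting. If they're already low, remix between discs and use warm GelMA with a positive displacement pipette.
3. Run live/dead at 24 hours. Below about 80% viability, reduce light exposure or photoinitiator (try 0.05 to 0.1% if using LAP).
4. Check well bottoms for escaped cells, and crosslink slightly more if discs are eroding.

To settle it, papain-digest day zero and day four discs and compare their DNA by PicoGreen against 50,000 cells digested with blank gel.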